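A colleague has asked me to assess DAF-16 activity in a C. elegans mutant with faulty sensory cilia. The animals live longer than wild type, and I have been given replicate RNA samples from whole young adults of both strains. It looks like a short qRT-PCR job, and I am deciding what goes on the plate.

A quick verdict of "inactive" from flat sod-3 and mtl-1 could be wrong, because daf-10 mutants need DAF-16 yet mainly show lowered repressed targets. I will therefore include dod-24, dod-17, C32H11.4 and ZK6.11, averaging their −ΔΔCt apart from the induced reporters. A shared drop would suggest activation. To attribute it, I will repeat the comparison in daf-16 and daf-12 null backgrounds, requiring a smaller effect without daf-16 and a significant ANOVA interaction. These markers transfer only partly between mutants, so an uncharacterized strain also needs genome-wide profiling.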